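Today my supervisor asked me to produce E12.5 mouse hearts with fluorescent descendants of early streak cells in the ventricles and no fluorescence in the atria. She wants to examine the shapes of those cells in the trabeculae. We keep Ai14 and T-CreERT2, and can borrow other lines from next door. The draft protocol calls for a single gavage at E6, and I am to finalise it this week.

The hard requirement is blank atria, and the draft will not deliver them. Tamoxifen will still be active when atrial progenitors pass through the streak, and they express more T than their predecessors. I would expect atrial coverage to be roughly triple ventricular coverage. Bringing the gavage forward a day would make labelling sparse, and neither that nor a smaller dose is established as selective.

I need a driver that the atrial lineage lacks, so I will ask for Foxa2-CreERT2. I will pair mice for two hours, call that E0, and give about 0.08 mg/g at E6 plus 21 hours, checking morphological stage in parallel litters.

I should budget for some negative hearts and only around a tenth of ventricular muscle labelled. That suits cell-shape work, although it cannot tell me the lineage's full contribution. Outflow tract, endoderm and axial mesoderm will carry label too.

Finally, I will measure fluorescent area over total myocardial area in each chamber at E12.5. An early heart tube cannot confirm that the atria are spared.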